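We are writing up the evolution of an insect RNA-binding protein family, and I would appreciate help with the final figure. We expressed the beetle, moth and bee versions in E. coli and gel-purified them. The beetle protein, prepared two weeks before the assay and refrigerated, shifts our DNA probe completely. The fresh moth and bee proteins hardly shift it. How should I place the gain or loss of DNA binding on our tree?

Differences like these can appear when preparations contain different amounts of E. coli RNA. It can follow a protein through SDS-PAGE and elution, suppress DNA binding, and then decay in the refrigerator. Your beetle sample may simply have lost its RNA. This masking is documented for very few proteins, so test yours before assigning branches.

Prepare all three together and divide each batch. Leave one share in buffer while the other receives RNase A (0.5 units) and T1 (20 units) per 500 ng, both for 30 minutes at 37°C.

Next, establish that every digested ortholog is still soluble and lacks RNA, judged by agarose staining and a post-cleanup A260/280 of roughly 0.5–0.7. Otherwise, repurify all three by anion exchange or with 4–8 M urea washes and refolding on the column, then recheck. How those routes affect DNA binding is unknown.

Finally, run matched titrations, including each share without DNA and DNA with the corresponding RNase amounts alone, since either can produce misleading bands. Map only differences that persist among soluble, RNA-free proteins.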